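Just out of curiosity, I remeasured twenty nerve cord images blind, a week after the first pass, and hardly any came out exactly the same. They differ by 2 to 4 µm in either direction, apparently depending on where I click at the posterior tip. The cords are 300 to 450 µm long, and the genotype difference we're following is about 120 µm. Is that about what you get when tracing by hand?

Yes, that's normal for hand tracing, and good repeatability. A difference of 2 to 4 µm is about 1% of the cord length, and your genotype effect is at least thirty times larger. Because the differences go in both directions, there's also no sign that your criteria drifted over the week.

The posterior tip is where you'd expect the disagreement, since it's rounded and has no sharp landmark. At the magnification needed to fit a whole cord in the frame, a few microns is usually only a few pixels. Variation between animals is almost certainly larger, so more precise clicking wouldn't change your conclusion.

Keep your original measurements and carry on the same way, with no need to retrace the rest. Do save the twenty pairs, as they give you a useful line for the methods: "Blind remeasurement of twenty images one week later agreed to within 4 µm."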